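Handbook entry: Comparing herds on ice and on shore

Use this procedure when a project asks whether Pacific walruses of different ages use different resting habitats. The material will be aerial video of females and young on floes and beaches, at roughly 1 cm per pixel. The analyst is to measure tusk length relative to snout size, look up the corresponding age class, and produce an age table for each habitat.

1. Compare many frames of each animal and measure the one whose tusks lie squarest to the line of sight. Sharpness alone is insufficient. Roughly one eight-class assignment in three changes on another frame that is at least as good, and first assignments of 4–5, 6–9 and 10–15 years lean young. Foreshortening of tilted tusks is the leading explanation.

2. Play the clip through however the opening frame looks. An acceptable still can be bettered about half the time, and relying on one overhead frame leaves about half the animals unaged.

3. Tabulate ages as 0–2, 3–5 and 6+ unless the project needs finer juvenile classes. This brings disagreement between frames down to around 5%. It does not make the ages certain, since about half the ratio range of 4–5 year olds overlaps that of 6–9 year olds.

4. Before approving work from single stills, take about 40 animals and have a best frame chosen independently for each. Measure that frame once and the first acceptable frame twice, with identities hidden and order shuffled. The repeats show how much variation comes from measuring alone.

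5. Let that check set the workload. Allow one acceptable still if differences between frames are no greater than those between repeats. Average several good frames or pool classes if they are greater but balanced. Require a search for every animal if best frames consistently give higher ratios, because averaging over more animals will not cancel a one-sided error.

6. Give both habitats the same search effort. If beach clips are searched and floe clips are not, the ice herds may look younger through processing alone. Where only stills survive, pool them, state that they probably skew young, and do not call a small surplus of 3–5 year olds a habitat preference.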